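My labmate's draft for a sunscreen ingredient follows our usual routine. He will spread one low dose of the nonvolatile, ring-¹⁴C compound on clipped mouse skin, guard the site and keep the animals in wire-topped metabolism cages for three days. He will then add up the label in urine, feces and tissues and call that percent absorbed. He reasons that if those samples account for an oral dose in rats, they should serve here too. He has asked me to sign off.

The draft needs expired-air collection. Any absorbed label that leaves through the wire tops will be missing from his sum, making the ingredient look less well absorbed than it is.

Neither low volatility nor good recovery in rats rules that out. With nonvolatile, ring-labelled dithiobisbenzanilide, B6C3F1/N mice exhale a few percent of an oral or intravenous dose as CO₂, roughly five to ten times what rats do. His ingredient's exhalation is unknown until measured, and when skin uptake is low, even a small loss can be a sizeable share of it.

He should keep the mesh guards and move each mouse into its own glass chamber. The exhaust should pass through two isopropanol traps and then two 1 N NaOH traps, standing in wet ice. He should collect these at 4, 8, 12, 24, 48 and 72 hours and count triplicate aliquots by scintillation.

I will sign once the draft defines absorption as excreta plus expired label plus tissues, with site skin, unabsorbed dose and total recovery listed separately.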